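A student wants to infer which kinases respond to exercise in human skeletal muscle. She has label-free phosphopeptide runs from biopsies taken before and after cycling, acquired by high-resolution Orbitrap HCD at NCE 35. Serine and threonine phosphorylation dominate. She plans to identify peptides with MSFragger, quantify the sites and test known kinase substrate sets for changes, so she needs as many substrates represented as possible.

Question 1. Which search gives her the most identifications to build on?

She should disable variable phosphate and use only labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S/T/Y. She also needs delta mass localization, neutral loss removal and a fragment remainder of −18.01056. Her collision energy detaches most phosphates, so a conventional search would miss spectra from potential substrates.

Question 2. Would allowing variable phosphate as well protect her coverage?

No, she should expect that to cost roughly one match in eight. Intact-phosphate candidates offer little extra evidence, even for peptides with several sites. Their many positional forms may raise the score cutoff, although that explanation is untested. The two searches become comparable down near NCE 25.

Question 3. What must happen before she scores kinases?

She should export shifts as variable modifications, validate through Percolator at 1% FDR, and localize in PTMProphet with lability mode on and phosphoric acid loss omitted. Then she should count confidently placed sites, because extra spectra often repeat known peptides and do not guarantee correct positions.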